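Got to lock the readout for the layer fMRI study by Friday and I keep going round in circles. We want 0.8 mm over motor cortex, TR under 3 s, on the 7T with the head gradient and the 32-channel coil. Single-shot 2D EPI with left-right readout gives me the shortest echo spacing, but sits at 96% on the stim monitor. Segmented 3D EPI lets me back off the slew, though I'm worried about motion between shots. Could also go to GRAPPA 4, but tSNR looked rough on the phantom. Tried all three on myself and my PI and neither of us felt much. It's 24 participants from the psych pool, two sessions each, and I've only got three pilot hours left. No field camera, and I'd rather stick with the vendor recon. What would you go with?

I'd go with segmented 3D EPI at GRAPPA 3. It usually gives better tSNR at 0.8 mm, and two comfortable insiders don't tell you how 24 newcomers will tolerate 96%. If your gradient is asymmetric, left-right readout may stimulate the face sooner than the monitor predicts, especially in young people.

Start with 24 to 28 partitions, 6/8 partial Fourier, TE around 25 ms and one shot per partition, giving roughly 2 s per volume. Lengthen the echo spacing until the monitor reads 80 to 85%, and use FLASH reference scans if available. Firm padding and tape across the forehead help with motion.

Spend one pilot hour on setup and two on naive, student-age volunteers doing the task at full insertion, comparing motor cortex tSNR and ghosting against 2D. If their nose or forehead twitches, back off further or swap the readout axis.

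If motion spoils 3D, lock 2D at GRAPPA 3 with longer echo spacing, or anterior-posterior readout if that lowers stimulation without wrap.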